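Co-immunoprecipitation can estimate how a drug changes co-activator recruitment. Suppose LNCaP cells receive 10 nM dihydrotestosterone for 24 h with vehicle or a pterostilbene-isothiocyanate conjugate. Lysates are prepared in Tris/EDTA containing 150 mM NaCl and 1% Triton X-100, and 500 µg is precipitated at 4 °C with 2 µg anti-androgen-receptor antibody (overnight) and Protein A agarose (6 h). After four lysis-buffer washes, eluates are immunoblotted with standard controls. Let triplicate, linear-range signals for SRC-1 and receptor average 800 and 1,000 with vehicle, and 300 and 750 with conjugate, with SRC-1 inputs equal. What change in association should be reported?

The antibody captures androgen receptor, and SRC-1 comes down through its association with that receptor. The SRC-1 signal therefore depends on both the extent of association and the amount of receptor recovered, so it must be divided by the receptor signal from the same eluate.

Could sticking to beads or antibody during the long incubations distort the ratio? It would have to supply a substantial part of the bands. Four washes in salt and 1% Triton remove most loosely adsorbed protein, and the standard IgG control would expose what remained. With equal lysate, antibody and SRC-1 input, any small background should also be similar in both arms, so it would not create this drop.

With vehicle, the ratio is 800/1,000 = 0.80. With conjugate, it is 300/750 = 0.40. Relative association is therefore 0.40/0.80 = 0.50. The raw SRC-1 decrease of 62.5% overstates the effect because 25% less receptor was recovered.

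Report that the conjugate reduced SRC-1 association per unit of precipitated androgen receptor by about 50%.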